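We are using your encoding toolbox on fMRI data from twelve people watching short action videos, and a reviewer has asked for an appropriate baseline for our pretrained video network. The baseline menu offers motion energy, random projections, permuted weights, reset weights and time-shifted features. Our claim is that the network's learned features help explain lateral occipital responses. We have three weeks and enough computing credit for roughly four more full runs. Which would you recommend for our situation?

I would use reset weights as the main baseline. Your claim concerns learned features, so the direct test is the same architecture at its default initialization. Spend three runs on different seeds and the fourth on motion energy, since lateral occipital cortex overlaps motion-sensitive areas and low-level motion is the obvious rival explanation.

Before spending credit, pass a few clips through the reset model. Confirm that normalization statistics were reset too and that deep activations still vary across videos, because a broken baseline would flatter your network. After the first run, suspect the control if its early layers score far below a cheap regression on the input frames in your region. Keep the folds, dimensionality reduction and hemodynamic modeling identical, but choose penalties and layers separately for each model within the training data.

For each participant, subtract the mean reset score from the pretrained score in your region. Show all twelve differences with a confidence interval and a sign-flip permutation test, and do likewise for motion energy. If the first two seeds agree closely, use the third run for a joint model of motion energy and pretrained features, which tests whether the network adds anything beyond motion.

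Permuted weights can lose stimulus information that reset weights preserve, inflating the apparent benefit of training, though only running both would tell you whether that happens in your network. Add them if the reviewer specifically asks about weight distributions, and recalibrate any batch normalization. Random projections address whether feature count alone explains the result, and time-shifted features only establish chance performance. If reset weights match the pretrained network, you can still say it predicts responses, but cannot credit learning.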